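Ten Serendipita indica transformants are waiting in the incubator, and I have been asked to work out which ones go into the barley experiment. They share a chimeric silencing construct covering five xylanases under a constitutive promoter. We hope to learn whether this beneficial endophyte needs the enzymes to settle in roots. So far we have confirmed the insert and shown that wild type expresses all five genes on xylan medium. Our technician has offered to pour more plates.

What must be true of a useful line? All five transcripts have to be down while it occupies barley. Plates cannot establish that, even with good expression on xylan, because targets suppressed on a medium can rebound past wild type in living tissue. That has been seen in a few fungi, and I can't assume ours is exempt.

So I'll ask for seedlings. A wild-type time course comes first, to fix early and established harvests without missing a late xylanase. Next come all ten transformants alongside wild type and empty vector, with three biological replicates per harvest. A few plates will reveal growth defects.

I need separate primers for every target and untargeted relative, all outside the chimera, plus stable references that don't amplify barley. Provided amplification doubles each cycle, I'll subtract mean reference Cq from target Cq, subtract the corresponding wild-type root value, and take 2^(−ΔΔCq).

My selection table will keep five columns per stage, with no overall score. I'll advance several independent lines that are low throughout. If none qualifies, we narrow the question or rebuild.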